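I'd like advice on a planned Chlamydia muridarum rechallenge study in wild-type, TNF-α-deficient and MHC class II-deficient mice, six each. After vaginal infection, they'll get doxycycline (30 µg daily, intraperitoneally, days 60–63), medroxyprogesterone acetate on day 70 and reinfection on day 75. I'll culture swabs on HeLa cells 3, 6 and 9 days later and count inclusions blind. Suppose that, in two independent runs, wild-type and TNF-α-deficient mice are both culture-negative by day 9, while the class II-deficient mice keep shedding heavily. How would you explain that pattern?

Clearing C. muridarum from the genital tract depends mainly on CD4 T cells, which need MHC class II both to develop and to recognize antigen. They also provide the help for protective antibody. Wild-type and TNF-α-deficient mice normally resolve a first infection in roughly four to five weeks, whereas class II-deficient mice stay infected.

Your doxycycline course is short and light, roughly 1.5 mg/kg daily, so some of the original infection could survive in that group. Would that alter the explanation? The other two groups should have cleared before treatment, and heavy shedding in the class II-deficient mice shows a failure of control whichever inoculum it came from. You would only need a negative swab just before rechallenge to support calling that shedding a new infection.

The pattern therefore means that controlling the infection requires class II-dependent immunity, most plausibly CD4 T cells and the antibody they support, while TNF-α is dispensable for clearing a rechallenge by day 9. Other effectors, including interferon-γ, are sufficient without it.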